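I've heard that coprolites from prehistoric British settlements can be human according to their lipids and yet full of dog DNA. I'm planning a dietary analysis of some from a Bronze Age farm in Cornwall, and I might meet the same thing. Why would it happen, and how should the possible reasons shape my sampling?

I should run lipids and shotgun sequencing on the same interior material, and sequence adjacent sediment and a blank too. The cause isn't settled, so my sampling needs to separate the candidates as far as it can.

Perhaps dogs produced these specimens and the lipids point to the wrong host. Damaged dog reads well above the human reads and both controls would favour that, although a person who ate dog tissue could leave such reads as well.

Perhaps the DNA came from the surrounding deposit, which may itself contain faeces. If sediment and specimen are similarly rich in dog reads, I won't be able to name the producer. Later contamination is another candidate, suggested by undamaged dog reads or comparable levels in my blank.

Analyses done at different times can also differ in subsampling, storage and handling. Using one sample for both will show me whether the methods themselves disagree.

I'll start at 2–4 million reads and assess damage for both hosts. Any specimen dominated by ancient dog DNA will be reported with both results as possibly canine, and left out of my account of human diet.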